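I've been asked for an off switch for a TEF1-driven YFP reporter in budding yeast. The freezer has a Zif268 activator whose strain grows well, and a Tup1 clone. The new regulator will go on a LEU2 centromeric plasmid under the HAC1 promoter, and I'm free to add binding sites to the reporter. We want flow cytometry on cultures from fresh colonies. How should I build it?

Most people would worry about the burden of making another protein, but a low-copy plasmid and a promoter about tenfold weaker than TEF1 keep that small.

What gives me pause is the temptation to keep a targeting part while reversing what it delivers. A protein that reads a short sequence also lands at chance copies of it. Those visits may go unnoticed when they turn genes up, yet turning down a single indispensable gene can stop a cell dividing.

Zif268 reads nine bases, and a site that long occurs roughly 90 times in this genome by chance, though less often if GC-rich. With Tup1 attached, it probably silences some of the neighbouring genes. So the healthy activator strain is no assurance, and the easy swap could leave me with nothing to measure.

Whatever the exact cause, Zif268 fused to Tup1 or the Sin3 C-terminus can leave colonies unpickable after a week, even with my promoter and plasmid type. The same domains allow normal growth on TetR, whose operator spans 19 bases. I'll therefore join TetR, a linker with an SV40 nuclear localisation signal, and Tup1, in that order. I'll put four tet operators in the TEF1 promoter and use that reporter without repressor as my baseline. I expect colonies in two or three days, and repression of around a hundredfold or more.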